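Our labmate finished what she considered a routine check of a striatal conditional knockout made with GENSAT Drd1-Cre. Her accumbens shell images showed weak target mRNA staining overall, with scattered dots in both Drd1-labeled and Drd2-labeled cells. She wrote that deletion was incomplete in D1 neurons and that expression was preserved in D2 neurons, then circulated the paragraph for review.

Both conclusions could be wrong. The D1 dots may be background, since a probe directed at deleted exons can mark about one cell in five even in a germline null. The D2 dots do not establish preservation, since this driver can leave most shell D2 neurons without the message.

She should repeat the staining with Cre-negative and null sections beside the conditional ones. Those references should determine the brightness and dot-number cutoffs before anyone scores the blinded images. For each neuron type, the positive fractions then give retained expression as (conditional − null) / (Cre-negative − null). "Incomplete" requires a D1 value clearly above zero, and "preserved" requires a D2 value close to one.

She should also see whether the probe reaches undeleted exons, and use RT-PCR spanning the deletion to look for a shortened message.

Evidence for D2 loss is confined to a single gene, with no established mechanism, so her own measurements must decide. If both types are depleted, later phenotypes cannot be ascribed solely to D1 neurons.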